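When is a knockout really a knockout? Geneticists who disrupt the beginning of a coding sequence can still get protein, probably because ribosomes start further downstream. If they dismiss the faint staining as background, a healthy mutant seems to prove the protein needless. Damaging something does not establish that it has stopped working.

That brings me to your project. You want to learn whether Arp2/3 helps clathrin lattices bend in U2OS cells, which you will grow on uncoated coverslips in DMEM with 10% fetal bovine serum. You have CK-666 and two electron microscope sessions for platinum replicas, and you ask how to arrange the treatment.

You too will be relying on something being out of action, when whatever survives could carry on its work. Your drug is the geneticist's edit, and remaining branched actin is the overlooked protein. Lattices that kept bending could persuade you to dismiss Arp2/3 unfairly.

Unlike the geneticist, you can reduce your remainder by changing the medium. Cells in 2–10% serum keep abundant branches despite CK-666, perhaps because serum inactivates it or stimulates Arp2/3. Give yours about 18 hours in 0.1% serum, then 4 hours with 200 µM drug at that same serum level. Starve your 0.2% DMSO controls identically, as starvation enlarges flat lattices a little. Then count lattices touching branched networks in both sets of replicas, and if these are still common after treatment, call any negative result inconclusive.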